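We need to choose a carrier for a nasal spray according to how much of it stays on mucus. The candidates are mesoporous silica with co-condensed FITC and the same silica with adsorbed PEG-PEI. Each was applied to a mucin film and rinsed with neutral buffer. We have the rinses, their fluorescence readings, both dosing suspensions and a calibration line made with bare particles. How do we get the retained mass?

Retained mass is dose minus CV, for rinse concentration C and volume V. Fluorescence is F = blank + kC, so the bare calibration returns C × k(coated)/k(bare). Despite its positive charge, PEG-PEI can lower k roughly 5- to 20-fold, making rinsed-off particles seem retained. Evidence for that range is thin, so measure both formulations at equal silica concentration.

Each therefore needs its own k. Bring rinses and medium-matched standards from each dosing suspension to 1 M NaOH, rock overnight, and read at 490 nm excitation and 520 nm emission. Then C = (F − blank)/k, using the matching digested slope.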